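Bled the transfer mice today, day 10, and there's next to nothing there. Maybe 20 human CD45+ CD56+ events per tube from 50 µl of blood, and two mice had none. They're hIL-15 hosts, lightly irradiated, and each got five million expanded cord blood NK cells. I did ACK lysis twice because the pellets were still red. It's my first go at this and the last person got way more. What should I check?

My first suspect is loss during processing, since double ACK and extra washes can strip a tiny sample. Check mouse CD45 events: if those are scarce too, blame the preparation.

1. Rebleed when your limits allow, staining whole EDTA blood with a lyse/no-wash protocol and counting beads. Slight redness is fine. Spike cultured NK cells into control blood to test recovery and gating.
2. If mouse leukocytes are plentiful, suspect missed injections. Resistance or a tail bleb suggests this, so warm the mice and have someone watch next time.
3. Compare cell handling with your predecessor's, including donor, bleed day and viability. Freshly thawed or overgrown cells persist poorly, so inject actively growing cells promptly.

If blood stays empty, check spleen, liver and marrow from one mouse before abandoning the cohort.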